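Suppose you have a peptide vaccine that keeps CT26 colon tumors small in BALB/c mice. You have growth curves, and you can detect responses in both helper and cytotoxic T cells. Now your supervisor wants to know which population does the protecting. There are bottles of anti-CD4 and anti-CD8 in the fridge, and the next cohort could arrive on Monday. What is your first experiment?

You put the tumor through the cytometer. You wouldn't expect CD4 on a carcinoma, but lineage is no guarantee. The myeloma MOPC315 reportedly carries it, although the evidence is slim. An antibody that removes protective cells and also hurts the tumor can leave growth unchanged, and you would wrongly dismiss those cells, isotype control and all.

So stain your challenge stock with the depleting clones. Block Fc receptors, exclude dead cells, and run isotypes and positive control splenocytes. Do the same with tumors from untreated mice, excluding host lymphocytes. Then see whether either antibody slows growth without vaccination.

If the tumor is negative, go ahead and deplete. Take the gap in mean log burden between control and vaccinated mice, and ask how much depletion shrinks it relative to isotype.

If it is positive, use a validated target knockout tumor, or transfer negatively selected immune T cells, with and without the subset, into naive mice. Until direct action is ruled out, surviving protection leaves that subset's role undetermined.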